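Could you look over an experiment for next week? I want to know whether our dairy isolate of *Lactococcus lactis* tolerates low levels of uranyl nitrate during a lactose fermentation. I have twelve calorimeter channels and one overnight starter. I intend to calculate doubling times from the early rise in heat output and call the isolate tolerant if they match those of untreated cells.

Matching doubling times won't establish tolerance. In one *L. lactis* strain, uranyl leaves early growth almost intact yet depresses the second peak of heat output. Your isolate needs checking for the same behaviour.

Give nine channels to triplicates of vehicle, your lowest dose and your highest dose, all from that starter. Use the remaining three for matching cell-free blanks. Above all, leave everything running until the signal has nearly returned to baseline.

After blank subtraction, integrate each trace and graph heat flow against the heat released so far. The opening slope is the early growth rate. Then measure how tall each later peak is and at what cumulative heat it occurs, since uranyl reduced both in that strain. Read lag from the ordinary time trace.

If later peaks depart from the control beyond replicate variation, and by more than the opening slope would predict, report the inhibition phase by phase. Call the isolate tolerant at these doses in this medium only if the lag and the entire curve match the control.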